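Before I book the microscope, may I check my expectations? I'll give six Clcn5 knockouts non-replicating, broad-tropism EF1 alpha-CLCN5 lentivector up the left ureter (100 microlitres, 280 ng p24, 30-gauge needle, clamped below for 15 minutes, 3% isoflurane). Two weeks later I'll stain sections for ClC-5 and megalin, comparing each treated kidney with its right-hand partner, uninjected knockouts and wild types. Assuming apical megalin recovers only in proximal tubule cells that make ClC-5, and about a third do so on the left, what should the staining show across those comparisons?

If this experiment misled despite clean knockout and wild-type staining, the likeliest unseen step would be vector leaving the kidney. A volume of 100 microlitres far exceeds the capacity of a mouse renal pelvis, so some backflow into veins is plausible, and kidney sections would not reveal transduction of liver or spleen. To spoil the paired comparison, however, escaped vector would have to transduce right-sided proximal tubules at a rate approaching that on the left. It would be diluted in blood and largely cleared elsewhere, cannot replicate, and at roughly 100 nanometres is too large for glomerular filtration. The knockout's proteinuria mainly reflects failed tubular uptake and does not open that route. More than rare positive cells on the right is therefore unlikely.

Pressure injury is another possibility that uninjected controls cannot reproduce. After a brief clamp and two weeks of recovery, though, any damage should be focal, and it would tend to reduce apical megalin rather than restore it specifically in ClC-5-positive cells.

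The left kidney should thus show a mosaic, with about a third of proximal tubule cells, probably in patches, displaying both ClC-5 and recovered apical megalin beside negative neighbours with weak megalin. Other cell types may express ClC-5 from EF1 alpha without gaining megalin. The right kidney should resemble uninjected knockouts, with essentially no ClC-5 and reduced apical megalin, while wild types should show both throughout the proximal tubules. Averaged megalin staining on the left should lie between knockout and wild type, nearer the knockout. That supports local, cell-autonomous rescue, without establishing that no vector reached other organs.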